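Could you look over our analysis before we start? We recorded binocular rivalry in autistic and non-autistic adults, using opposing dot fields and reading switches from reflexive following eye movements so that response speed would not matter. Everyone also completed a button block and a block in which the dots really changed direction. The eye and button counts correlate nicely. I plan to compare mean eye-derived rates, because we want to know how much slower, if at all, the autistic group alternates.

Calibrate the counts first, or you will probably understate any slowing. Even with a correlation near 0.9, eye-derived rates can run high in slow switchers and low in fast ones. Steady false alarms plus proportional misses would explain this, though the evidence is limited and your own blocks are the test.

1. Fit measured rate = h × reference rate + f, counting only reported changes between different exclusive percepts. Here h estimates the fraction detected and f the false alarms per minute.
2. Check the fit against the physical reversals, because button errors also lower the slope.
3. Pair events within a roughly 1.5-second window around the typical delay, discounting chance pairs. Blame smoothing only if misses favor brief percepts.
4. Compare both coefficients, blinks and dropouts between groups. If they agree, divide the group difference by h. Otherwise, correct each group separately as (measured rate − f)/h, since unequal errors can also widen a gap.
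5. Bootstrap participants through both stages and verify the correction on held-out data.

Publish raw and corrected estimates, noting that the coefficients may shift when nobody presses buttons.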